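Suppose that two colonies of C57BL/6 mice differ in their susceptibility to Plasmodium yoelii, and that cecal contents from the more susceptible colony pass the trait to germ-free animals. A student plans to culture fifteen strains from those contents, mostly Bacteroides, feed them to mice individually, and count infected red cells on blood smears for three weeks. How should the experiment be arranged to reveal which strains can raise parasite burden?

Test the strains first in mice from the susceptible colony, after an antibiotic has made them resistant and depleted the candidates. Two weeks of vancomycin in drinking water (0.25 g/L), followed by eight daily gavages of one strain before challenge, works in Charles River mice. Include untreated and antibiotic-only colony mates, and confirm that the latter stay resistant. A Bacteroides isolate can restore susceptibility in treated mice yet fail in germ-free ones, probably for lack of partner bacteria, though dosing or host differences could also explain it. Never reject a strain on a germ-free failure alone.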